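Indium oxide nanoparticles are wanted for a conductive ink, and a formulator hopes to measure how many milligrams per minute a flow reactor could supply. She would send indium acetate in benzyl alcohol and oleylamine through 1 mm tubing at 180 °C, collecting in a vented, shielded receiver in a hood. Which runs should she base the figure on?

Output equals flow rate times recovered oxide per milliliter, so it depends on an open tube. Cerium acetate in these solvents clogs tubing when fed alone, and co-fed water prevents that despite boiling. Should indium share this behavior, a lone feed would stop producing. She should therefore confirm water tolerance, then run with and without water in fresh tubing, matching total flow and precursor volume. After checking outflow, deposits, yield, structure and size, she should take her figure from a freely flowing run with suitable particles, choosing the water-free one if both qualify.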